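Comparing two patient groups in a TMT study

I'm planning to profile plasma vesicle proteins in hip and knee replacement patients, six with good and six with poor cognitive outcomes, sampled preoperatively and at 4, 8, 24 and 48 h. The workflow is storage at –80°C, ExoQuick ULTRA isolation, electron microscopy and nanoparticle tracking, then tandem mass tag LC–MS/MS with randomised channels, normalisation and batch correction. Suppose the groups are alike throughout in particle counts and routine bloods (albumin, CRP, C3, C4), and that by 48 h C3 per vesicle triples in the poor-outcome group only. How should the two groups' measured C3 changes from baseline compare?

The poor-outcome group should show the larger rise in C3 from baseline at 48 h, while the good-outcome group stays roughly flat. Expect the measured rise to be less than threefold.

Particle counts are alike, so tripling the C3 on each vesicle puts more C3 peptides into the poor-outcome digests and raises their reporter signals. Normalisation adjusts overall loading and will largely preserve a change in one protein, while randomised channels and batch correction keep labelling and run effects from lining up with outcome.

C3 is abundant in plasma, at roughly 1 mg/mL, and some soluble protein will come through a precipitation method even with the ULTRA clean-up. Could that distort the comparison? To create or reverse a group difference, the carryover would have to change differently over time in the two groups. Here plasma C3, albumin and particle counts match throughout, and every sample is isolated the same way, so there is no reason to expect that. Any shift in soluble C3 after surgery should appear in both groups.

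Shared background does reduce the fold change. As an illustration, if half the baseline C3 signal were soluble carryover, tripling the vesicle half would double the total. If four-fifths were carryover, the total would rise 1.4-fold, which would be harder to resolve with six patients per group. Co-isolation of other peptides in TMT also compresses ratios towards one. Both effects shrink the gap while preserving its direction.

Calculate each patient's log ratio of 48 h to preoperative C3 and compare those values between groups. The difference should favour a greater increase in the poor-outcome patients and give a conservative estimate of the true change per vesicle.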